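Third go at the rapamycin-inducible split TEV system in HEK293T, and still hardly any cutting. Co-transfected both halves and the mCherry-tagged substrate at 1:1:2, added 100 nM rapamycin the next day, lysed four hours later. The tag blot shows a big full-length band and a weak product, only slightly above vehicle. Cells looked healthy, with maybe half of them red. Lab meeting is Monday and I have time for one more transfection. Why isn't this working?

My best bet is that four hours is too short. Reconstituted split TEV is much weaker than the intact enzyme, and you are asking it to clear a day's accumulation of stable substrate. Your rapamycin dose and transfection efficiency sound fine.

For the last transfection, shift the ratio to about 2:2:1, add rapamycin the next morning, and harvest at 4, 8 and 24 hours with matched vehicle wells. Keep a 24-hour pair at the old ratio. Use a fresh rapamycin aliquot, and include substrate alone and substrate with full-length TEV, if you can get it.

If full-length TEV also fails, suspect an inaccessible or incorrect site, which needs a sequence check and probably longer linkers. If it cuts but the split version never does, suspect a poorly expressed half, or halves that cannot reach the substrate's compartment. Red cells only confirm the substrate, so blot your existing lysates for both halves now, if they are tagged, and increase whichever is low.

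Check the substrate-only lane before trusting that weak product. Boiling breaks some mCherry at its chromophore, creating a fragment that can pass for background cleavage, so also run an aliquot heated gently at 50°C. Free mCherry can also blot much more weakly than its parent fusion and hide real cutting, although that alone would not explain the small rise over vehicle. Compare full-length bands at equal loading, and probe for the other side of the cut if you have an antibody.

Even if cutting stays weak, those controls should let you say on Monday whether the substrate or the split enzyme needs rebuilding.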